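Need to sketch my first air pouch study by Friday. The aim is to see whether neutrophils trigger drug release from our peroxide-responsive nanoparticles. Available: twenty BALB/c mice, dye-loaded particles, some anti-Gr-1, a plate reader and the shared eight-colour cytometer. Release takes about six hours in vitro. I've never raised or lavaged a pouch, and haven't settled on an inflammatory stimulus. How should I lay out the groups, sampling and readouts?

I'd use zymosan, which recruits neutrophils and triggers their oxidative burst, and concentrate on one time point.

1. Use five mice for a pilot to practise lavage and check recruitment and dye recovery. Randomise the rest into three groups of five: saline, zymosan plus isotype control, and zymosan plus anti-Gr-1. All receive particles.

2. Under isoflurane, inject 3 mL of sterile-filtered air under the dorsal skin. Top up with 2 to 3 mL on day three and use the pouch on day six. Check that your animal protocol covers everything.

3. Give about 200 µg of antibody intraperitoneally on day five, and confirm depletion in blood.

4. On day six, inject 1 mg of zymosan in 0.5 mL of saline into the pouch. Add particles four hours later, once neutrophils have arrived, and collect six hours after that.

5. After euthanasia, inject 2 mL of cold PBS with 2 mM EDTA, massage gently and withdraw, recording the volume. Add catalase and keep samples cold and dark to limit further release.

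6. Pellet cells at 400 g for five minutes, then separate free dye from particles with a centrifugal filter, checking beforehand that the dye passes through. Read free, particle-bound and cell-associated dye against standards in matching fluid, dissolving the particles to remove quenching. Report free dye as a fraction of the total recovered.

7. Count cells and stain for viability, CD45, CD11b, Ly6G, Ly6C and F4/80, leaving a channel for your dye. Anti-Gr-1 masks surface Ly6G, so also identify neutrophils by intracellular Ly6G, CD11b, intermediate Ly6C and side scatter. Express remaining pouch neutrophils as a fraction of the isotype group's, since blood counts can overstate depletion.

Run particles in buffer with and without peroxide as release controls. Release that rises with zymosan and falls with depletion supports your idea, though five per group will only detect large effects. Anti-Gr-1 also removes some monocytes, so follow up with anti-Ly6G, and use catalase in the pouch or non-responsive particles to establish peroxide dependence.

If depletion leaves release unchanged, report the neutrophils' role as unresolved. A few survivors might supply enough peroxide, depending on your particles' sensitivity. Before crediting other cells, compare gp91phox-deficient mice, which lack the oxidative burst, with controls matched for sex and background (usually C57BL/6). Reduced release would implicate the burst, though macrophages share that enzyme.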